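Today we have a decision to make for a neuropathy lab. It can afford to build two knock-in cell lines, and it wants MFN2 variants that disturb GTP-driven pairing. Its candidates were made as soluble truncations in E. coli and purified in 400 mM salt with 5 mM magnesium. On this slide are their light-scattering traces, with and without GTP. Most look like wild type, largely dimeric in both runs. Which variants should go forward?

Traces like these begin inside the bacterium, where MFN2 picks up nucleotide. Its dimers outlast hydrolysis, GDP leaves slowly, and these buffers preserve that state. So you are looking at each protein's history. A variant that pairs poorly might have accumulated dimers during hours of expression, and you would pass it over.

Don't choose yet. Remake every protein, including wild type, with no magnesium in the early buffers. Use one molar sodium chloride for lysis and the nickel column, then 800 millimolar for overnight dialysis. Only at gel filtration do you bring in 5 millimolar magnesium chloride and 150 millimolar potassium chloride.

Next, establish that each protein starts as a monomer, and that denaturing it releases no nucleotide detectable by HPLC. Check every variant, because experience with this treatment is limited to one construct and some point mutants.

Now give 50 micromolar protein 500 micromolar GTP for two hours at room temperature. Wild type should form dimers. The variants that reproducibly respond differently are your candidates for cell lines.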